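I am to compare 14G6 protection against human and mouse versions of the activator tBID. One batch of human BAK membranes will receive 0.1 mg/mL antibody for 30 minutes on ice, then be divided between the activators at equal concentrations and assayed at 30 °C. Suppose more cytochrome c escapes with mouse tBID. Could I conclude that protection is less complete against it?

Two species and one cold step make me pause, because a shared condition can penalise whichever candidate it fits poorly. This antibody can seem inactive on mouse BAK, which it binds slowly, unless they are incubated together at 30 °C before activation.

But that artefact needs targets that bind the antibody at different rates. Mine is human BAK throughout, from a single tube, and ice is adequate for it. Both arms start with identical occupancy, and the species difference enters only afterwards.

I will keep the pre-incubation on ice and express release relative to each activator's antibody-free control, as usual. If the difference holds across independent preparations, I can report that, at these doses, 14G6 protects human BAK less completely against our mouse tBID.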